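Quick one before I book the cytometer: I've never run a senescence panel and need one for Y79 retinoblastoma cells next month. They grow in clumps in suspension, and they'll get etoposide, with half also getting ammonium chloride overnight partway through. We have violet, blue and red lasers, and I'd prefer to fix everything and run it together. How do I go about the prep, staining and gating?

I'd use a near-infrared fixable viability dye, CellEvent Senescence Green for β-gal, EdU with Alexa Fluor 647, a PE-conjugated p21 antibody, and DAPI. Avoid C12FDG, which needs live cells.

Harvest at least three days after removing both drugs, because ammonium chloride perturbs lysosomes. Include untreated and ammonium chloride-only cultures, single stains and a no-probe control for each treatment, since etoposide raises autofluorescence.

Label with 10 µM EdU for 24 hours. Dissociate a million cells per sample in Accutase for five minutes with gentle pipetting, adding DNase if stringy. Stain for viability in protein-free PBS, then fix in 2% formaldehyde for ten minutes. Wash and incubate with CellEvent for two hours at 37°C without CO2. The enzyme fades in storage, so do this on harvest day and stagger treatments to finish together. Then permeabilize, click, stain for p21, add 1 µg/mL DAPI and filter through 40 µm mesh.

Gate out debris, select singlets on DAPI area versus width, and exclude dead and sub-G1 cells. Keep large, 4N and polyploid cells, since RB1-null Y79 may arrest in G2. Collect 20,000 live singlets and report the enlarged (high forward scatter), p21-high, EdU-negative fraction against untreated cells, along with DNA content.

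Report β-gal separately. The lysosomal inhibitor bafilomycin can suppress it for a week after washout in cells that otherwise look senescent. Ammonium chloride may not do this, but suspect interference if only β-gal falls in that arm.

Book a short pilot to check that the green signal survives the click step, and split the stains between two tubes if it doesn't. Confirm lasting arrest with a regrowth culture.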